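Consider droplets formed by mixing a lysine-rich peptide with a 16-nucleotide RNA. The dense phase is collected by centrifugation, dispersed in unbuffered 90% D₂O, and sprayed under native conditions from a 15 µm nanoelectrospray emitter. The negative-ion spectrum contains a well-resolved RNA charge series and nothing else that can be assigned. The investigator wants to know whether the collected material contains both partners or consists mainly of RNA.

Which partner appears in a negative-ion spectrum can depend on whether the water is light or heavy. A basic peptide may dominate in H₂O yet be undetectable in D₂O, where RNA persists. Neither scarcity nor positive charge can therefore be assumed to explain its absence. Heavy sodium adduction is the likely cause, although the mechanism is unsettled and evidence from mixtures is sparse.

The decisive control is an equal portion of dense phase dispersed in H₂O. Include portions at about 10, 25, 50 and 90% D₂O, with identical dilution and emitter size, and repeat each. Acquire positive and negative spectra from one emitter with the tuning untouched. Express each partner's loss as its best peak's signal-to-noise in H₂O over that in D₂O. Peptide loss concentrated in negative mode, accompanied by lengthening sodium ladders, points to the solvent.

Narrowing the opening to about 1 µm can bring some peptide signal back, as can ammonium acetate or in-source activation. Obtain the actual peptide-to-RNA ratio independently, because the H₂O spectrum may underrepresent RNA.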